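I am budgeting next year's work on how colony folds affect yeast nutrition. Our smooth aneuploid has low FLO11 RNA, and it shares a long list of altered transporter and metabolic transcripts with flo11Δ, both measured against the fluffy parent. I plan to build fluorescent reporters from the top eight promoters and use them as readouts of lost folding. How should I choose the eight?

Hold the order until you have sequenced a smooth strain that keeps expressing FLO11. Both your strains are short of Flo11, whose deletion alters many genes, even its own regulators, while flattening alone can alter very few. Your reporters might simply track Flo11 loss.

Make two cis3Δ isolates in the parent. Confirm smoothness and largely preserved FLO11 RNA, since this control is not widely validated, and sequence them beside your existing strains. Choose only promoters whose transcripts shift by similar amounts in every smooth strain. You may find fewer than eight.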